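Dear colleague,

Sections of bone grafts are examined to learn which tissues the implanted cells made. Round empty spaces suggest fat, yet they can fail every fat stain, and are then probably remnants of the gel that carried the cells. Going by shape credits the graft with tissue it lacks.

Something similar can happen in bird pathology. Small parasites crowded into a blood vessel resemble a single giant, encapsulated stage, until muscle staining and anatomy reveal the vessel wall. In each case, two different things share a form, and the expected one gets the credit.

Now to your project.

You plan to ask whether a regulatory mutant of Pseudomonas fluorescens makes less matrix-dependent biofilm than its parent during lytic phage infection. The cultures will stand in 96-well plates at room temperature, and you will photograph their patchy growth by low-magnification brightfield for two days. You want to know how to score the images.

You too would be naming objects by their form, with the same risk of overcounting. Dark patches are your round holes, and cell clumps without matrix would be your leftover gel. Infected Vibrio cholerae forms such clumps when matrix is deficient, though its wild type does not. For Pseudomonas this is only a suspicion, but it would make your mutant look healthier than it is.

Let a matrix-null strain show you what to disregard. This may take several deletions, since pseudomonads can make more than one matrix, and another regulatory mutant won't do. Grow it with and without phage for both days. If its objects exceed the parent's colonies in size, impose one maximum area on every well. If the sizes overlap, label the matrix instead.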